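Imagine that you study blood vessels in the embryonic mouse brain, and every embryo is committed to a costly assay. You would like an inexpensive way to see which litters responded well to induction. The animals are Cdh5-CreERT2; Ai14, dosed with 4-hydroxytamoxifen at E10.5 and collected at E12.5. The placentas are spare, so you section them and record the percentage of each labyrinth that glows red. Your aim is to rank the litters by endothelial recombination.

Define the endothelium with an antibody before you look at red. Stain for Endomucin or CD34, count the positive cells lining vessels, and ask how many also contain tdTomato. Divide that second number by the first. That is your placental endothelial labeling efficiency.

Why won't red area do? Because some of it surrounds the mother's blood. Your pulse switches on the reporter in sinusoidal giant cells and in syncytiotrophoblast one, both of which are trophoblast. It also reaches something like 70% of the blood progenitors. Two litters with equal endothelial recombination could get different scores simply because their tissue composition differs.

We don't know how large that extra contribution is, and the observations behind this picture are few, so see for yourselves. Put MCT1 and MCT4 on a neighboring section and go to the confocal. You should find tdTomato in MCT1-positive layer one, none in MCT4-positive layer two, and tdTomato again in the fetal vessel wall.

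Lastly, check a few brains directly before trusting the placenta to predict their labeling.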